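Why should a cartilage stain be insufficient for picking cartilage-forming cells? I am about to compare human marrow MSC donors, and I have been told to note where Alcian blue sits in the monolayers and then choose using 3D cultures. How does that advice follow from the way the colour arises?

At pH 1, the dye binds sulfated glycosaminoglycans, which originate inside cells and also occur outside cartilage. Total blue therefore equals cellular blue plus deposited blue, and equal totals need not mean equal matrix. Equine cord MSC sources with comparably blue monolayers build very different amounts of cartilage in 3D. Pooling the two signals may explain this, or intracellular staining may be an unrelated tissue trait. Measuring matrix in 3D works either way. For human marrow, treat blueness as unconfirmed, record its location, and choose the donor whose 28-day constructs show the most safranin O staining and type II collagen.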